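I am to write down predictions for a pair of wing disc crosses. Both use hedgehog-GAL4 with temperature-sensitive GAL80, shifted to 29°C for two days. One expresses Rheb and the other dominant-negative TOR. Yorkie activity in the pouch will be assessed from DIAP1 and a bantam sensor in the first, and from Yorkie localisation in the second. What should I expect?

All three measurements are stand-ins, and I'll be taking them in cells whose growth machinery has been reset. A stand-in can drift whenever a treatment acts on the processes behind it. I remember that anti-androgens can make prostate cancer cultures look more populous in a dye assay, apparently because each cell processes extra dye.

For me, the vulnerable processes are the upkeep of two gene products and the use of Yorkie once it is in the nucleus. That tells me where to look, but the directions are particular to this tissue. Rheb should dim DIAP1 and brighten the sensor, while TOR inhibition should increase nuclear Yorkie. I could easily conclude that TOR opposes Yorkie.

In fact, high TOR depresses both products with no detectable decline in Yorkie activity, probably through a separate route. Under low TOR, the more nuclear, less phosphorylated Yorkie occupies its targets less, and transcription falls.

I'll add fj-lacZ, ex-lacZ and the minimal diap1 enhancer, plus a Yorkie-knockdown control. I predict steady reporters with Rheb and weaker ones with TOR inhibition. To confirm by chromatin immunoprecipitation, I'll need 150–200 discs per genotype, inhibiting TOR throughout grown discs 8–10 hours before dissection.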